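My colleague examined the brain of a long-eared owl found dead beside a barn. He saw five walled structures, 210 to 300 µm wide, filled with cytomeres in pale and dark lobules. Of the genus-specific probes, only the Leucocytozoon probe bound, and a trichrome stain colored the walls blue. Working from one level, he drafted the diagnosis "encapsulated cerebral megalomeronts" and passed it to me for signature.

I would hold the report until we know what the walls are. A blood vessel distended by ordinary meronts could give every one of these findings. Trichrome colors collagen in vessels as well as capsules, and the probe says nothing about stage.

The most useful addition is alpha-smooth muscle actin staining beside a matching H&E, on adjacent 2 µm sections. Retrieve in pH 6 citrate at 97 °C for 20 minutes, then apply clone 1A4 at 1:500 for 30 minutes, adjusting the dilution against normal vessels. Look for labeled muscle or pericytes at the wall. Then follow each structure through further levels for an inner cell lining, erythrocytes enclosed by intact wall, and branches joining capillaries. Actin alone is insufficient because capsules may contain myofibroblasts.

Where staining and anatomy both indicate a vessel, he should write "intravascular meront cluster" and note any occlusion. A single enlarged host cell with a huge nucleus would justify his original diagnosis. The accuracy of these criteria is unknown, so conflicting levels should be reported as "stage undetermined."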